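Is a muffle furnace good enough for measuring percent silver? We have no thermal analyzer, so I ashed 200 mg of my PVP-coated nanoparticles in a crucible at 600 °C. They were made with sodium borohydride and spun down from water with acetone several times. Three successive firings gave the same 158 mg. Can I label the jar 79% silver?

Ashing to constant weight is the standard shortcut, but it counts everything nonvolatile as metal. Borohydride leaves sodium borate, which acetone can bring down with your particles on every spin, and firing merely dehydrates it. Your result therefore means "at most 79%."

Dissolve a weighed portion of unfired powder in nitric acid, boil off the nitrogen oxides in a hood, cool, and titrate with standard thiocyanate using iron(III) indicator. One mole of titrant equals one mole of silver. Put silver mass divided by sample mass on the label.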